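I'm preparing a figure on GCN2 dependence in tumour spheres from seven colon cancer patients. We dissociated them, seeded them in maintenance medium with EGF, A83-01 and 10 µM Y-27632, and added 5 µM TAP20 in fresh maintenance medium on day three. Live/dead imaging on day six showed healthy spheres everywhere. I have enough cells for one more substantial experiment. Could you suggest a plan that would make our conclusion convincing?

Spend those cells on a comparison with and without Y-27632. This ROCK inhibitor can virtually eliminate the core death that GCN2 inhibition otherwise produces in three days. More replicates would carry the same bias, as would cutting amino acids while keeping the supplement. The evidence is slim and other labs' results are mixed, so your own cultures must provide the answer.

1. Let spheres compact for about three days, then wash thoroughly. No required washout time is established, so record yours. Stay in rich medium, because the spheres generate internal nutrient gradients.
2. Give every patient four arms: vehicle and 5 µM TAP20 without Y-27632, and the same pair with it. Verify that withdrawal alone is tolerated and that size and compaction are similar.
3. Stain at 72 hours and outline cores and rims separately. Corrected dead-cell fluorescence equals integrated density − (object area × mean background). Judge each TAP20 arm against the vehicle in the same medium. Killing confined to the washout arm indicates masking.
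4. Obtain each tumour's TP53 status and include a wild-type spheroid known to respond. Cultures lacking functional TP53 may remain negative.
5. Confirm apoptosis in the core by staining for cleaved PARP or cleaved caspase-3.
6. For cultures that still survive, show that TAP20 stops ATF4 rising on starvation. Glutamine restriction is exploratory and cannot serve as a positive control for death, because labs report opposite effects of GCN2 inhibition. If you try it, add a starved vehicle arm, watch for protection too, and confirm any killing by knockdown.
7. Track growth as a separate outcome. GCN2 can support proliferation in fed cells independently of ATF4, so absent ATF4 does not prove it is idle. Inhibitors differ here, so check with knockdown.

For now, your legend should read "no killing detected in the presence of Y-27632; sensitivity undetermined."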